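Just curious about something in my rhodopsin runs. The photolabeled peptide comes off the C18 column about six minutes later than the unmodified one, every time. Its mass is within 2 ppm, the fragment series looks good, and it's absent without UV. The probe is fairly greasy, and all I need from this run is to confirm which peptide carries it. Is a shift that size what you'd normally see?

Yes, that's normal. A greasy probe makes a peptide stick more tightly to C18, and six minutes is a reasonable shift on a typical proteomics gradient. The exact delay depends on the peptide and gradient slope, so there is no particular value you need to match.

With a mass within 2 ppm, a good fragment series and no signal without UV, you have what you need to say which peptide carries the probe. The reproducible late elution supports that assignment, and I wouldn't run anything extra.

A few things may be useful when you write it up or run more samples:

- Save the annotated MS/MS spectrum and the extracted ion chromatograms with and without UV, since together they make a convincing figure.
- Don't be concerned if the labeled peptide shows a shoulder or several nearby peaks of the same mass. Insertion at different positions often gives isomers that separate slightly.
- Some fragments may appear at their unmodified masses because adducts can fall off during fragmentation. That matters for locating the residue, but your peptide assignment still holds.
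- Avoid reading the labeled to unlabeled peak ratio as an exact labeling efficiency, because the probe changes both recovery and ionization.

If you shorten the method later, keep the high organic end of the gradient so the labeled peptide still elutes within your acquisition window.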